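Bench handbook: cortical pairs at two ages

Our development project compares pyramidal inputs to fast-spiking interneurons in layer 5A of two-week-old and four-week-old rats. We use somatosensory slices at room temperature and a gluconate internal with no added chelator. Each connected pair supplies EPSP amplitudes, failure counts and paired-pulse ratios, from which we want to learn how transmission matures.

1. Start a separate timer at each break-in. Dialysing the pyramidal cell appears to raise release even with our internal. Expect EPSPs to roughly double in 20–30 minutes, with fewer failures and a lower paired-pulse ratio.

2. At each age, record untreated pairs for 50 minutes, giving spike pairs every 7–10 seconds. Normalise five-sweep averages to the last ten minutes to reveal the plateau.

3. After at least 45 minutes, keep the interneuron and patch a new connected pyramidal cell. Reverse the roles in other recordings. Only a new pyramidal cell should restart the rise, but that expectation rests on little evidence.

4. Repeat these checks for any other connection. Explanations do not transfer safely, as the same cell pairing in layer 2/3 holds steady.

5. Exclude recordings with access resistance changes above 15%, because these can distort amplitudes.

6. Compare ages at equal presynaptic dialysis times, both early and at plateau. Otherwise, slower partner searches at one age could pass for a developmental difference.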